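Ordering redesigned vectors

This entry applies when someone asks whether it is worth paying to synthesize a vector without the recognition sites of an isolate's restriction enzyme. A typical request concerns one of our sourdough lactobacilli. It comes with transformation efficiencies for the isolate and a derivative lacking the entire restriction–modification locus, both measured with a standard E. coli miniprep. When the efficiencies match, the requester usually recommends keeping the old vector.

1. Postpone the decision. Methyltransferase loss can unleash a methylation-dependent nuclease, so matching efficiencies may conceal two different barriers. How often is unknown.
2. Disable the endonuclease alone, because this preserves methylation. Divide this mutant's transformants per microgram by the isolate's, using unprotected vector.
3. Give the full deletion its own vector and isolate-derived vector, because rejection of the latter suggests a new barrier. Check that methyltransferase expression, compared with empty vector, rescues only methylated DNA.
4. Base the order on step 2. A large ratio supports redesign, whereas one tightly around unity does not.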